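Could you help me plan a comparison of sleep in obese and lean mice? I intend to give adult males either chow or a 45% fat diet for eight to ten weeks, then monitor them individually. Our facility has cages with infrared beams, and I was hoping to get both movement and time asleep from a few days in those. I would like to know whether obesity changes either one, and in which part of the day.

Use the beam cages for movement and EEG/EMG for sleep.

The usual shortcut treats 40 seconds or more without a beam break as sleep, and it is validated in healthy lean mice. Males made obese on this kind of diet sleep one to two hours more per day by EEG, but the shortcut fails to recover that excess, even when their counts are plainly lower. Thresholds of 20, 30 and 50 seconds fail as well. You could finish with matching sleep estimates and no grounds for saying that the groups sleep equally.

Here is how I would run it.

1. Keep age-matched chow controls alongside the high-fat group, with the same cage type, bedding and light schedule, so that housing is not confounded with diet.
2. Weigh the animals weekly, and continue through recording. Bench experience, though not a controlled comparison, suggests that tethered mice in sparse beam cages gain poorly on high-fat food.
3. Give every mouse a week to acclimate to single housing before collecting data.
4. Record beam breaks for three days in 10-second bins.
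5. Total the counts per two hours, per light and dark phase, and per 24 hours. Label all of these as locomotor activity. Expect the obese mice to show their lower activity in the dark phase.
6. Implant EEG and EMG electrodes in both groups, and allow full recovery and habituation to the equipment. Keep each group on its diet.
7. Record complete 24-hour cycles and score wake, non-REM sleep and REM sleep. This step matters most, because these signals distinguish a sleeping mouse from one that is awake and motionless.
8. Calculate each animal's sleep per phase and per day, and compare diets with the mouse as the unit.

Reserve the EEG equipment for both groups now, and base the paper's sleep conclusion on the totals from step 8.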